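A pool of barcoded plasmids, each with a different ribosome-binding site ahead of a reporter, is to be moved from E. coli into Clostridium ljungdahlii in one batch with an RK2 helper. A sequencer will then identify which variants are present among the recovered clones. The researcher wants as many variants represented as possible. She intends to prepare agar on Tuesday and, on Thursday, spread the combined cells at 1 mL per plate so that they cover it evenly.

**1. Which parts of her plan will restrict the variants she can detect?**

Both the two-day-old agar and the 1 mL volume will. A variant is represented only if it reaches a recipient that goes on to grow, and typically just a few recipients in a million become transconjugants. In helper-assisted transfer into C. ljungdahlii, new plates and large spreading volumes each cut the number obtained from a given quantity of cells. Deeper sequencing cannot restore a variant that never arrived.

**2. Could she keep Tuesday's plates and simply pack the same cells into 100 µL?**

That would help, but it would only bring her to about the yield of 1 mL on two-week-old plates. Using 100 µL on the older plates outperforms either single change. The likely reason is that dry agar draws off liquid and leaves the cells in close contact, although older plates might help by another route, such as better recipient survival. She should make both changes regardless.

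**3. What should she do at the bench?**

She should pour rich agar without antibiotics about a fortnight early and have it thoroughly dry and anaerobic for use. On the day, she takes 40 mL of the donor pool and 10 mL of helper, both at OD600 0.2–0.5, and washes away antibiotics and oxygen. She suspends these cells in 100–200 µL of anaerobic medium. Next she pellets 40 mL of recipient at OD600 0.2–0.3, resuspends it in the leftover drops and stirs in the E. coli.

Each aged plate receives about 100 µL, which is spread and left to dry entirely during 12–20 hours of anaerobic incubation at 37 °C. Because new transconjugants may grow badly on top of agar, she mixes the harvest into selective medium with 1.5% low-melting-point agarose at about 37 °C. She then pools the resulting colonies and sends their barcodes for sequencing.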